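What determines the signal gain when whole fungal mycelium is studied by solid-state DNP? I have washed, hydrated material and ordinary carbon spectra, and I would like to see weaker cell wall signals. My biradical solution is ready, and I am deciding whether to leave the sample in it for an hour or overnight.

The gain arises when microwaves transfer electron polarization to nuclei near the radical, so the radical must get close to the wall polymers. Soaking for any length of time can leave them unenhanced, probably because they are so densely packed. Instead, grind about 5 mg of mycelium in 50 µL of your solution for 10–15 minutes. Then compare the 99–105 ppm carbon peaks with microwaves on and off. A ratio around 30 is a provisional goal, since support comes from a single species. Regrind if only the solvent gains signal.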